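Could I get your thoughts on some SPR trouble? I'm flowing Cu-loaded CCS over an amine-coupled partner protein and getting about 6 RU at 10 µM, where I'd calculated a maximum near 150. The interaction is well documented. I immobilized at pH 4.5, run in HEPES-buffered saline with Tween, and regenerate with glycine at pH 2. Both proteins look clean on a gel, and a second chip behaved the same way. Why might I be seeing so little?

My best bet is that the immobilized partner is mostly inactive. Coupling at pH 4.5 can unfold it or block interface lysines, and pH 2 can strip metals and separate subunits. A second chip would fail identically. Look at the very first injection on each: a good response that later vanished implicates regeneration, while a poor one points to coupling or the proteins themselves.

Capture the partner at neutral pH through biotin or a Strep-tag, avoiding Ni-NTA with a copper protein. Use single-cycle kinetics without regeneration, from about 0.1 to 10 µM.

Next, consider the partner's state. If it's SOD1, CCS prefers the copper-free, disulfide-reduced form and binds the mature enzyme poorly, though both look clean on a gel. Prepare zinc-loaded, reduced SOD1, or use a variant that cannot form the disulfide, since Cu-CCS can mature wild type on the chip and then let go.

Finally, CCS may have oxidized or lost its Cu(I) in aerated buffer. Load it fresh, degas the buffer, and check copper content and a nonreducing gel.

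Before using another chip, mix the proteins at about 20 µM each and run analytical size exclusion alongside each alone. A complex points to the surface, while none suggests fixing the proteins first. If they bind but capture still fails, reverse the orientation or measure in solution by ITC.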